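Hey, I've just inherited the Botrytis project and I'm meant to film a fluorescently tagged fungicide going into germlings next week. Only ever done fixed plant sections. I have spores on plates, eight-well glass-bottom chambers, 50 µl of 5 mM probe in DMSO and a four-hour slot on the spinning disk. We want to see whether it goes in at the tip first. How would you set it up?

I'd grow the germlings in the chambers and add the probe on the microscope while already recording, since any tip-first entry may be over within a minute.

Harvest conidia from a 10 to 14 day plate in sterile water, filter through Miracloth, and seed 200 µl per well at about 5 × 10⁴ per ml in a clear medium such as Gamborg B5 with 10 mM fructose. They usually stick to glass unaided. Allow roughly six to eight hours at 20 to 22 °C for germ tubes a few spore lengths long. Do a trial this week to check the timing, and stagger the seeding on the day. Quarter-strength potato dextrose broth helps if germination is poor, but swap it out before imaging because it fluoresces.

Start at 5 µM final by gently adding 200 µl of 10 µM probe in the same medium, which mixes quickly and gives 0.1% DMSO. Make this just before use from 1 µl of stock in 500 µl, and freeze the remaining stock in dark aliquots.

Use a 60× objective with focus lock, low laser power and 50 to 100 ms exposures. Record a 30 second baseline, then one plane every two seconds for three minutes, then every 30 seconds for 20 minutes, with occasional brightfield frames. Unlike fixed sections, these can be hurt by light, so check that tips keep extending.

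Spend the first hour on three wells trying 1, 5 and 10 µM, going lower if tips swell or burst. Use one well for a DMSO control, which also shows autofluorescence and light damage, and the other four for movies. If the background is too bright, try a one minute pulse and washout, though you'll miss the earliest moments.

Compare when the signal starts rising at the tip, mid-tube and spore, measuring the interior separately from the edge. A bright tip alone could just mean wall binding or more membrane there, so finish each movie with a z-stack.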